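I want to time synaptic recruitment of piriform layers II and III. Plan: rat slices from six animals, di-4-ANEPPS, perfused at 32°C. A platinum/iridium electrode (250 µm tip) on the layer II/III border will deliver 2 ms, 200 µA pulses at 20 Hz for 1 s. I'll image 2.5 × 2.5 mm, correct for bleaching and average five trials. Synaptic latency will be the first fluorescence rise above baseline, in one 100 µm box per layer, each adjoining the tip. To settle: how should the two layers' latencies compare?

Di-4-ANEPPS reports membrane voltage regardless of what changes it, so the first signal is synaptic only if nothing depolarizes the tissue sooner. Here the electrode does more than activate afferents. A 2 ms, 200 µA pulse is long and strong enough to polarize and fire somata, dendrites and axons over roughly a few hundred micrometers. Both 100 µm boxes adjoin the tip and lie within that zone.

Direct depolarization begins during the pulse, whereas synaptic responses need roughly another 1–3 ms after presynaptic firing. The direct signal need only exceed baseline noise to determine the measured onset, and beside the tip it should do so easily. Averaging five trials reinforces it because it is stimulus-locked, and bleaching correction leaves it intact.

The metal surface may also be active. Each pulse delivers 400 nC, roughly 0.4–0.8 mC/cm², enough to risk local pH changes or bubbles during a train. These could add optical artefacts, but are secondary to direct excitation.

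Both layers should therefore show nearly identical, almost immediate onsets, within the pulse or the first frame after it. This would not demonstrate simultaneous synaptic recruitment. Timing that requires brief, weaker, charge-balanced pulses of about 0.1–0.2 ms, delivered to the lateral olfactory tract or well away from the boxes, with imaging at 1 kHz or faster. Subtracting responses recorded in NBQX plus APV would isolate the synaptic component; the early onset beside the present electrode should survive those blockers. Depolarization also lowers this dye's fluorescence with the usual filters, so a "rise" must refer to the inverted trace.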